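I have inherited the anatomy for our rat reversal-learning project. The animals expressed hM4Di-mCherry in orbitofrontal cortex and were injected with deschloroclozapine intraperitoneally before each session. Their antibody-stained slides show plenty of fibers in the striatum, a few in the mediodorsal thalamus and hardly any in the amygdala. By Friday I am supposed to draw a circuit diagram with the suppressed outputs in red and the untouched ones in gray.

A diagram copied from these slides could make the manipulation look more selective than it was. I would be coloring the amygdala gray because little receptor is visible there. But the drug reaches cortical cell bodies, and inhibiting them can reduce output along axons whose tagged receptor is undetectable even after amplification.

I need to draw the arrows from a cell-filling reporter. I will ask for mCherry-only rats with comparable serotype, promoter, titer, volume, coordinates and survival time. After checking that the same cortical areas and layers were transduced, I will stain and image all three targets identically in both groups. Any extra territory reached by free mCherry gets marked "potentially affected."

I do not know how much this fusion underreports in rat cortex, if at all. Co-expressing free GFP with it would let me check within one animal, without differences between injections.

If Friday comes first, I will title the figure "Receptor distribution" and leave the projection range open. No arrow turns gray until we measure transmitter release there with and without the drug.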